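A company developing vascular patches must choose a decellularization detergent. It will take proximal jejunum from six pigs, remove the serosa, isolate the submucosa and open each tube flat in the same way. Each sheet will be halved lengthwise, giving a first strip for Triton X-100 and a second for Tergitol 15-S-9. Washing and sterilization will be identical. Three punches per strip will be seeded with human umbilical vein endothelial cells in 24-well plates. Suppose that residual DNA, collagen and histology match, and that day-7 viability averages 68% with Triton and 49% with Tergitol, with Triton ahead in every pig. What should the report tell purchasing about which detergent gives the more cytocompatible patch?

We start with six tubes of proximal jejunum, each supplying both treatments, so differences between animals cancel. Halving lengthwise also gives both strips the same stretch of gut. That doesn't establish that the two strips are the same material. They come from different parts of the circumference, and since we open and allocate every tube alike, each detergent always gets its own side. What would we see if the detergents were equal and one side simply suited cells better? One arm would win in every pig, exactly as here. More pigs would repeat the bias, and matching DNA, collagen and histology needn't mean matching surfaces for a cell.

We couldn't work out the size of a side effect from these facts. It has been found experimentally in jejunal submucosa that smooth and wrinkled regions run alongside each other, and that endothelium tends to survive better on the smooth one, perhaps by forty points. That rests on limited evidence and has no established explanation, but it would be enough to hide a real Tergitol advantage. A look at leftover strips could show whether their textures differ.

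We should tell purchasing that neither detergent can yet be preferred, because tissue region may explain the gap. Repeat with both detergents on each region from every pig, and choose from the within-region day-7 differences.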